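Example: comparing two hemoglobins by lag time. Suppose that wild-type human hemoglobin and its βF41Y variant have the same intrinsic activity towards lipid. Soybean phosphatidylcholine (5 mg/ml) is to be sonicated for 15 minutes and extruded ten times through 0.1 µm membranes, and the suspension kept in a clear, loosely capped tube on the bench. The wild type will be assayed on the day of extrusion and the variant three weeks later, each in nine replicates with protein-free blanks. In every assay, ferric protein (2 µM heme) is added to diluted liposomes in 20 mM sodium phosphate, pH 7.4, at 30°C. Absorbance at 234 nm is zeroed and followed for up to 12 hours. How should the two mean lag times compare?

Let's follow a phospholipid through the wait. Soybean phosphatidylcholine is rich in linoleate, whose bis-allylic hydrogens are easily removed. Sonication seeds a few radicals and peroxides, and then we leave the lipid at room temperature with light and a continuing supply of oxygen. Day after day, chain reactions build hydroperoxides and consume any residual antioxidant. Using one preparation avoids differences between batches, but after three weeks we no longer have the same substrate.

Now we add ferric hemoglobin. It reacts with existing hydroperoxides to form ferryl heme and lipid radicals, which make more hydroperoxide. The lag is largely the time needed to build up that feedback. The wild type starts with little seed, whereas the variant arrives to find plenty. Is there enough to matter? If we dilute to roughly 100 to 200 µM lipid, oxidation of just one percent gives peroxide comparable to the 2 µM heme. Three weeks on the bench could readily exceed that.

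Would our controls rescue us? Zeroing at 234 nm removes the absorbance of existing dienes but leaves their reactivity. Protein-free blanks may stay nearly flat because they lack the heme catalyst, and all nine replicates share the same ageing.

We should therefore expect a markedly shorter lag for βF41Y, possibly almost none, falsely suggesting that it is more pro-oxidant. To recover the equal lags implied by equal activity, we should run both proteins side by side on freshly extruded liposomes, recording the starting absorbance at 234 nm before zeroing.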